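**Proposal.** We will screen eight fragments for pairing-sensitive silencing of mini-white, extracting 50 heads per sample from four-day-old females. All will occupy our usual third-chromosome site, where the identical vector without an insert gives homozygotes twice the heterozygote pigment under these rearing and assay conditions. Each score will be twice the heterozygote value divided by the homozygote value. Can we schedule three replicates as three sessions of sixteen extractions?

**Review.** Weak signal from pale eyes is the obvious worry, but 50 heads is a suitable allowance for that. I looked harder at the constant in the score, since an incorrect fixed input skews whatever is calculated from it. In the forensic program MaSTR, for instance, specifying one DNA contributor too many can make one statistic implicate a non-contributor, probably by offering extra ways to match. With mini-white, the danger is a site where the reporter alone far more than doubles, so that assuming two understates silencing.

That requires the constant to be wrong. Here, two is the known value for this vector, site and assay. Dividing a test heterozygote/homozygote ratio by the control's ratio of one half gives exactly the proposed formula. Schedule the three sessions, with both zygosities of all eight lines in each.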